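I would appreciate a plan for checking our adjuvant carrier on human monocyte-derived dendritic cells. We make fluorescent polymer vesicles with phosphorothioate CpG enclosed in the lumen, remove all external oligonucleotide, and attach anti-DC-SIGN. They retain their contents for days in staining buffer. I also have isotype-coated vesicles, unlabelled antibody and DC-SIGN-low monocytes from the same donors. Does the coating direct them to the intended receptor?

You can answer that with the materials you already have. CpG complicates targeting measurements when it hangs exposed from an antibody, because it can bind cells independently and make targeted and isotype conjugates look alike. An exposed minimal T-cell epitope can also supply its own binding. Your CpG stays in the lumen throughout staining, so oligonucleotide competition is unnecessary and a conventional specificity test will do.

Titrate targeted and isotype-coated vesicles on ice, matching particle number and brightness, and choose a dose below saturation. Stain dendritic cells and monocytes with your usual Fc block and viability dye. In parallel tubes, add 100 µg/ml unlabelled anti-DC-SIGN 15 minutes ahead of the vesicles. Wash, acquire, and subtract each cell type's unstained median fluorescence, keeping comparisons within donors.

The isotype-coated vesicles account for any stickiness of the polymer shell. If the targeted vesicles preferentially stain dendritic cells and blocking brings them down to that control, report the binding as DC-SIGN-dependent. You can then move on to uptake and activation at 37 °C.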